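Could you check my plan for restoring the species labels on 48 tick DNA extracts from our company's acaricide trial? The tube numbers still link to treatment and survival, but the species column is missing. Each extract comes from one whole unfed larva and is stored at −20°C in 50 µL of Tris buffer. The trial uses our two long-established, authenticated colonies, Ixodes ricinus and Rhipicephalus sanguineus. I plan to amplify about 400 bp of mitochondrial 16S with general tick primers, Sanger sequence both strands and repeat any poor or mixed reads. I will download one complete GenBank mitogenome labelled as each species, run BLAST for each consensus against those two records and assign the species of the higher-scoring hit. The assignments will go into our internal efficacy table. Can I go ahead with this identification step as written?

We only have to choose between two authenticated colonies from different genera, so what matters is whether anything could rival the sequence gap between them.

Suppose the genera differ at roughly 20% of this fragment, which gives 400 × 0.20 = 80 positions. R. sanguineus is a species complex, and our downloaded record might represent a different lineage from our colony. Assuming 5% divergence, that costs 400 × 0.05 = 20 positions, so the correct reference still wins easily. Those percentages are assumptions, but their order is secure, because lineages within the complex are far closer to each other than to Ixodes. A few base-calling errors cannot reverse that, especially with both strands read.

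Could a reference be mislabelled? GenBank names are not guaranteed, but the plausible mistake is confusion with a close relative, which would still put our larvae in the correct genus. The colony authentication then supplies the species. Even one record from the wrong genus would show itself, since a whole group of larvae would match neither reference well. A silent reversal would need both records to be wrong in exactly opposite ways.

Taking the higher score does force an answer, which would matter for field ticks that might belong to a third species. Our trial offers no realistic source of one. Unfed larvae carry no blood meal, and a nuclear copy of the mitochondrial gene should still favour its own genus.

A single larva yields little DNA, but mitochondrial targets are present in many copies, and 400 bp should survive well in Tris at −20°C. Too little template would most likely give a failed read, and appreciable cross-contamination a mixed one. We already plan to repeat both.

Yes, we can go ahead as written. I am highly confident that every clean consensus will favour the correct reference by a wide margin, which is all the efficacy table needs.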